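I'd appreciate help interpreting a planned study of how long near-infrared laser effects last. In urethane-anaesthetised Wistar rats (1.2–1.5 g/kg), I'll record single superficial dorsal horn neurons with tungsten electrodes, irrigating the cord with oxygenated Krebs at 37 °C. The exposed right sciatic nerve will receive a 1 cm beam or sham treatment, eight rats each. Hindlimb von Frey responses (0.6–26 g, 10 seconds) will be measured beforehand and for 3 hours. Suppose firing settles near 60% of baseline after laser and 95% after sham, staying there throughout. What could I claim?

Von Frey stimulation activates hindlimb afferents whose impulses travel through the sciatic nerve to the dorsal horn, so your recordings measure how strongly mechanical input drives those spinal neurons. Urethane gives stable anaesthesia for many hours, and warm Krebs irrigation helps preserve the cord over a recording of this length.

The natural worry with a sustained fall is that the preparation is running down. However, sham animals undergo the same surgery, repeated stimulation and recording time, and they remain at 95%. General deterioration therefore accounts for about five percentage points and cannot explain a fall to 60%.

Provided the difference is consistent across animals, you could claim that sciatic near-infrared irradiation reduces mechanically evoked firing of superficial dorsal horn neurons by about 40% from baseline, or roughly 37% relative to sham, for at least three hours. Analyse the time course with the rat as the experimental unit, and report the difference with its confidence interval and the responses at each filament force.

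Because firing has not begun to recover when recording ends, three hours is a lower bound on duration. The result does not establish when or whether the effect reverses, its mechanism, or pain relief in awake animals. A suitable statement would be: "Sciatic irradiation suppressed mechanically evoked dorsal horn firing in anaesthetised rats, with no recovery during three hours of observation."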